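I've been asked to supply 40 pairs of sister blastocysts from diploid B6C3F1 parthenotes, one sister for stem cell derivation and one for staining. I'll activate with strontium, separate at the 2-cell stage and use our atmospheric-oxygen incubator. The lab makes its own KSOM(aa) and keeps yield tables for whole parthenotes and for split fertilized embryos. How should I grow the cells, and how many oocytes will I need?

It's tempting to take the lower of the two yields and call it conservative. But each table covers one departure from normal development, and my embryos will have two. The worse of two single treatments sets no floor for the double one, because a system can cope with each and still give way under both.

That is a known risk with these very cells. Homemade KSOM(aa) can carry whole parthenotes and fertilized halves to blastocyst while parthenogenetic halves mostly fail. Nobody knows why, and the evidence is from a single laboratory, but its conditions match ours. Either table could leave me far short of 40 pairs, and healthy cells just after separation wouldn't warn me.

So I'll begin with SAGE 1-Step, a commercial single-step human IVF medium, and try G-TL beside it, giving each about 25 split parthenotes from the same activations. I'll split within five hours of cleavage and grow each cell in 75 µL in a round-bottomed well for 72 hours, at 37°C under 6% CO₂. Only pairs giving two blastocysts will count. Then I'll divide 40 by the product of that fraction's lower confidence bound and my rates of diploid cleavage, pair survival and final recovery, and collect that many oocytes.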